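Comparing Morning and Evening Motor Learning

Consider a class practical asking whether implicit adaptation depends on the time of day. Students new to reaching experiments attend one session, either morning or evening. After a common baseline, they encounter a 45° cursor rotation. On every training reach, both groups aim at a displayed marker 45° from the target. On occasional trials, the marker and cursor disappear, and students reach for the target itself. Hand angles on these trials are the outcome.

Each probe angle combines recalibration with any aiming that survives the instruction to stop. A group difference therefore equals approximately Δimplicit + λ × Δaim, where λ is the surviving fraction. This misleads when aiming differs, as between initial learning and relearning. Here the marker fixes the same aim for everyone, so with comparable compliance its contribution cancels. Prior practice is also equal.

Analyze the probes as usual. Subtract baseline, average each student's values over a predefined window, and compare morning with evening using a two-sided test and a confidence interval.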